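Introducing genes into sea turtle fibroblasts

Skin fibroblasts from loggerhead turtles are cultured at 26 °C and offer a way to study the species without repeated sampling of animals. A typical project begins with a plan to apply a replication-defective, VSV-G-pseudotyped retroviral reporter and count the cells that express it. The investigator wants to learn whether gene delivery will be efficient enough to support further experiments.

Most workers would first infect at 26 °C to spare the cells heat stress. Delivery there is poor, however, and a functional vector can appear useless. At 37 °C, roughly one-third of the cells are transduced. Treat the temperatures for infection and growth as independent choices. The advantage is established in loggerhead fibroblasts, so for other cool-grown reptile cells, first compare their usual temperature with 30 °C and 37 °C. For loggerhead cultures, apply the vector at biosafety level 2 for 12–20 hours at 37 °C, exchange the medium and resume culture at 26 °C.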